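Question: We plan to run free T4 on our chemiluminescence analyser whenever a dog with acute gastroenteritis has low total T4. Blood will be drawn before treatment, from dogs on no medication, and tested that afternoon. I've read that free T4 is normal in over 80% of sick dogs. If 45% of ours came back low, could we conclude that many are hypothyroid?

Best answer: Drug suppression is the usual objection, but your dogs are unmedicated. My concern is that one abnormal result triggers the second test. Such filtering discards the subjects most likely to pass, so a benchmark from the unfiltered population becomes too optimistic. Yours discards dogs with normal total T4, and the resulting excess of low free T4 could masquerade as hypothyroidism.

By equilibrium dialysis, 41% to 97% of sick euthyroid dogs with low total T4 have normal free T4. Results vary between laboratories, without an established explanation. I suspect that filtering matters on your analyser too, but the methods aren't interchangeable, so that needs checking.

You couldn't draw that conclusion, then. Seek figures for your own kit in sick euthyroid dogs with low total T4, or build them from one admission sample per dog. Repeat total and free T4 once each dog has recovered, two to four weeks after discharge, and count those that normalise untreated as euthyroid.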